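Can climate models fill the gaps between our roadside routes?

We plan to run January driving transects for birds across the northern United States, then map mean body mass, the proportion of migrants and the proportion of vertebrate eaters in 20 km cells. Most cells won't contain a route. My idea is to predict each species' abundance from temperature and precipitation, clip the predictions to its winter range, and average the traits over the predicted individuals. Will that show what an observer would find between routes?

Make your starting map simpler by giving every species present the same weight. For midwinter birds in your region and at your resolution, that matches abundance-weighted counts better than climate-based weights for most trait means and proportions. Local abundance is, on average, almost unrelated to mass and seldom differs detectably by migratory class, so the likely explanation is that you lose little by ignoring it, while rough predictions add noise.

Vertebrate eaters are an exception. Weights from mean survey counts do much better for their share, so build that version too.

1. Set aside some routes, and keep them out of all abundance estimation.
2. Trim winter ranges to each species' elevational limits. This is practical, though nobody can promise it improves on untrimmed ranges. Compare both richness and species lists with your routes, because totals can agree while only about half the names do.
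3. In each cell, sum the species' masses and divide by the number of species. For a proportion, divide the number of species in the class by the total.
4. Build the weighted versions as Σ(weight × trait) / Σ(weight), coding class membership as 1 or 0.
5. Apply that formula to the reserved routes, using unrounded birds per unit effort, corrected for detection if possible. Rounding up and uneven detection could make equal weights look too good. Use the same species set throughout.
6. For each metric, regress mapped on observed values and read both R² and slope. The ideal slope is one, but expect less than half that on average, whichever weights you use.
7. Plot abundance against each trait as a supporting check. On its own, this can miss useful weights.

Choosing weights metric by metric has no proven benefit, but it is the first thing to try. Keep equal weights where they tie or win, try abundance weights where they clearly lead, and add routes where both fit badly.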